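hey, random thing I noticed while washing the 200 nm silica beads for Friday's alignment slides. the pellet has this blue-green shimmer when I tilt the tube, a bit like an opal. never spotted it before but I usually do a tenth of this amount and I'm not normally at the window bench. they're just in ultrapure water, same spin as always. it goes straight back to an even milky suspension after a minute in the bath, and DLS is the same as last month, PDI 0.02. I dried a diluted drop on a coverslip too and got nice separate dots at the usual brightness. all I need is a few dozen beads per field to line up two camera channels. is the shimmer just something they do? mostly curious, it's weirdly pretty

Yes, it's something good silica beads do, and you've essentially made a little opal. When spheres are nearly identical in size, spinning them down can pack them into orderly layers. With 200 nm beads in water, the spacing is right to reflect blue-green light by Bragg diffraction, and the colour shifts as you tilt the tube. Gem opal gets its colour from ordered silica spheres in the same way.

You're probably only seeing it now because the pellet is ten times bigger and directional daylight shows it off. Ultrapure water helps too, since the charged beads repel each other enough to shuffle into place without sticking. Easy redispersion, unchanged DLS and separate dots at normal brightness all say the beads are fine.

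For Friday, give them the usual minute in the bath and use your test drop as the guide to dilution, adjusting to a few dozen per field. Choose a field with beads out towards the corners as well as in the middle, so the alignment picks up any rotation or magnification difference between the cameras.

If you'd like a photo, hold the next pellet against something black and light it with a phone torch from beside the camera. The reflection should move towards blue at more glancing angles.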